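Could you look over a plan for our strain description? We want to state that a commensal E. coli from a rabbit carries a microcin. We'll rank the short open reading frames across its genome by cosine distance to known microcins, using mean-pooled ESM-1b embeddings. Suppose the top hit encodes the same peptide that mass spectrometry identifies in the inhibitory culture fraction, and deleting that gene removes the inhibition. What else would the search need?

It would need nothing more. Cosine causes trouble when you read something into an empty search, since it can overlook a real microcin in a whole E. coli genome whichever other microcin is the query. Results on that vary between labs, so before a negative claim you would check retrieval of known microcins, comparing it with Manhattan or Euclidean distance on unnormalized vectors. Your claim is presence alone, and the peptide identification and deletion would confirm it independently. Keep the cosine ranking, and report the microcin with that evidence.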